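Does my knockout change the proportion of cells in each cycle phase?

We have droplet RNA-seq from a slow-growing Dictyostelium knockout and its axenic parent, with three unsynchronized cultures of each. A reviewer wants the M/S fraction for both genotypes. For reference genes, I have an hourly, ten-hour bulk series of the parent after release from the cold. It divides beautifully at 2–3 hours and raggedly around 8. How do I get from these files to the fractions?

Build your scoring list from 5–7 hours versus 3 hours, leaving out 0–2 hours. Retain genes that reach their maximum in that later window and are significantly above the reference.

Your beautiful first wave is a poor guide to M/S in cells that were never chilled. Also, RNA runs ahead of division: ribosomal and other growth transcripts crest around 3 hours, while normal M/S markers crest before the ragged wave and collapse by 8. A list centered on the first wave could count growing G2 cells as M/S, making an increase in your knockout look like a decrease.

The windows aren't firmly established, so confirm that markers from the parent's cytokinesis cluster are overrepresented among genes peaking at 5–7 hours. Then score both genotypes together, apply one threshold, and compare fractions using cultures as replicates.

Around 30% high scorers in the parent is plausible, because late G2 probably contributes. An excess in the knockout could reflect stalling there, so check with a PCNA reporter before telling the reviewer that more cells are dividing.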